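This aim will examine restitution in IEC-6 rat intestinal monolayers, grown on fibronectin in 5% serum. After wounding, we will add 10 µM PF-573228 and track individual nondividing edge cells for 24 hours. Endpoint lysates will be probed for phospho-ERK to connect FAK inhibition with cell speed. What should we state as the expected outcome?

Reviewers usually ask whether reduced proliferation could pass for slower migration, but tracking nondividing cells answers that. Less secure is any forecast made by following one arrow through a self-regulating circuit. Removing an input can also remove a restraint, leaving the output higher than before.

FAK is your input and ERK your output. If you promise a decrease and find an increase, you may dismiss a working inhibitor as inactive.

In human Caco-2 intestinal cells, this treatment can elevate phospho-ERK at both one and 24 hours while FAK phosphorylation and movement decline. The mechanism is untested and reports from other systems disagree, so for IEC-6 this is only a suspicion.

State that you anticipate slower cells, and that phospho-ERK may fall, stay level or rise. Settle it with a pilot at your dose and serum level, harvesting at one hour and at the endpoint beside time-matched vehicle. Normalize each phosphoprotein to its total, test in both directions, and take reduced FAK-pY397 as the evidence of inhibition.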